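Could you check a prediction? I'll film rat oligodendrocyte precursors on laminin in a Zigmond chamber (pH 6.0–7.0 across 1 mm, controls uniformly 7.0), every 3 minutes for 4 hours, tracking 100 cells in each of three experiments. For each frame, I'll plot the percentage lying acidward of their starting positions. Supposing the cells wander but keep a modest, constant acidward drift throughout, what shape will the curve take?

Your curve depends on how drift competes with wandering. Mean acidward displacement grows in proportion to time, whereas random spread grows with its square root once cells have changed direction a few times. The acidward fraction is then approximately Φ(v√(t/2D)), where Φ is the cumulative normal distribution, v is the drift speed and D describes the wandering.

Because every frame is compared with the same starting position, I did wonder whether a brief early shift could pass for sustained migration. It would leave a lasting excess, but continued wandering would dilute it, so the percentage would peak and sink towards 50%. Constant drift keeps it climbing. With 300 cells, sampling error is roughly three percentage points, so you should judge that over hours.

Stage or coverslip creep is another consideration, because it need not cancel against a control filmed separately. It would have to approach the cells' own drift and point acidward in all three experiments, though. That is unlikely with a secured chamber, and you can check it against the bridge edge.

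I would expect a rise from about 50% that is steepest early and gradually flattens while still climbing, with controls staying near 50%. For illustration, if you reach 60% at one hour, you should see about 64% at two and 69% at four. The flattening does not mean the response is fading. Omit time zero and split ties equally, since cells that have not yet measurably moved would otherwise pull the first points below 50%.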